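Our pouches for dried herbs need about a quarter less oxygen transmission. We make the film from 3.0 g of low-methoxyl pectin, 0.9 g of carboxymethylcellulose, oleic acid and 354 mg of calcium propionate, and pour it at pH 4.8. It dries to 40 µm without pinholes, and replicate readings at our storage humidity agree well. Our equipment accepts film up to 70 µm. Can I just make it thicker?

Casting thicker is the usual first move, and it suits your film. Permeance scales roughly inversely with thickness, so aim for 55–60 µm and remeasure at storage humidity.

I would reconsider the salt if calcium chloride were pushing the pH toward 3.5, leaving half of pectin's carboxyl groups protonated and probably limiting crosslinking. Equimolar propionate can help there, though experience is mixed and calls for a side-by-side check. You already use propionate and pour at pH 4.8, so keep your recipe and pour about 45% more per plate.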